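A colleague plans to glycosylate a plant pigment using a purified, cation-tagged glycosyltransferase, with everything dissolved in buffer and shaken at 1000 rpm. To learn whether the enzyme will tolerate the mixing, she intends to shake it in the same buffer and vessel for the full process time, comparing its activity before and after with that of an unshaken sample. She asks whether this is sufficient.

Such a test would fall short if she were using it to justify counting lost activity as enzyme bound to a carrier. When these enzymes are shaken fast with carboxylated cellulose at high loading, activity leaves solution out of proportion to protein, and shaking enzyme alone cannot reveal that.

Her reaction contains no solid, so a loss that depends on one cannot occur. The test matches the mixing her enzyme will face. She should proceed as planned, divide final by initial activity, and judge tolerance against the unshaken sample.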